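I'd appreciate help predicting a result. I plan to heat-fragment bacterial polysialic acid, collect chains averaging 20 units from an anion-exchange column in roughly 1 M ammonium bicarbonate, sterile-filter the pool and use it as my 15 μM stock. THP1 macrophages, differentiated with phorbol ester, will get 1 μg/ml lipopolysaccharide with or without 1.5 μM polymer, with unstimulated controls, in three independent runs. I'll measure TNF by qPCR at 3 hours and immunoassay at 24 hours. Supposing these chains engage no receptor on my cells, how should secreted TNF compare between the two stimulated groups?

My first thought is that an inert polymer should leave TNF unchanged, but I need to check what else differs between the wells. Going from 15 μM to 1.5 μM is only a tenfold dilution, and sterile filtration removes no salt. The polymer wells therefore receive roughly 100 mM ammonium bicarbonate, which the lipopolysaccharide-only wells lack.

Could that harm the cells enough to matter? It adds roughly 200 mOsm and pushes the medium alkaline, while ammonia enters cells and neutralises their acidic compartments. Around 10 to 20 mM ammonium already disturbs those compartments, so I expect impaired cytokine production and secretion, with substantial injury or death by 24 hours. The salt is volatile, but it will not leave culture medium quickly enough to prevent this. The 3-hour transcript could also change, and unstimulated controls would not cancel the effect.

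I therefore expect secreted TNF to be markedly lower with the polymer preparation, even with no receptor engagement, mimicking an anti-inflammatory action. I would desalt or repeatedly lyophilise the pool, redissolve it in saline or medium, and check pH and osmolality. I would also include an identically processed column-buffer control and measure viability. After that cleanup, I would expect similar TNF in both stimulated groups.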